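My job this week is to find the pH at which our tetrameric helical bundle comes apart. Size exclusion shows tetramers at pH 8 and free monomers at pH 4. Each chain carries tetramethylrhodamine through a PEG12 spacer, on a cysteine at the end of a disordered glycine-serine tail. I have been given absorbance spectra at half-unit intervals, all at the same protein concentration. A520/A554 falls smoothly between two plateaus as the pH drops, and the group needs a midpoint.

Can I read the loss of the 520 nm band as dyes parting company? That reading becomes unsafe when rhodamines sit on very short tethers in a rigid bundle. There they can be close but unable to lie face to face, and loosening the structure may increase stacking.

My dyes hang from long spacers on disordered tails, so they can orient freely in either state. Stacking should simply follow how often they meet, which drops sharply when the tetramer releases its chains. The size exclusion endpoints agree with that direction. The ordinary analysis applies, and the spectra I have are enough.

I will subtract the buffer baselines, calculate y = A520/A554, and fit y = y_acid + (y_base − y_acid)/(1 + 10^(h(m − pH))), where m is the midpoint and h describes the steepness. After looking over the residuals, I will report m and its uncertainty as the apparent dissociation midpoint of the labeled protein. I will state the protein concentration beside it, since an assembly equilibrium shifts on dilution.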